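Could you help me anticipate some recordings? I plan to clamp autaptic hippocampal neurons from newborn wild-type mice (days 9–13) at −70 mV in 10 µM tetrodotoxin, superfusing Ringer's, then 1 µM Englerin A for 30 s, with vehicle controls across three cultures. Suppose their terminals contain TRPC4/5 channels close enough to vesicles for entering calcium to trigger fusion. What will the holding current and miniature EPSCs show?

You should see an inward shift in holding current and a clear rise in miniature EPSC frequency, developing over seconds and recovering more slowly on washout. Vehicle should change neither.

Englerin A opens TRPC4/5 channels, which pass cations and reverse near 0 mV, so they carry inward current at −70 mV. Its size will depend on how many channels lie electrically close to the soma. Calcium entering at terminals will trigger fusion without action potentials, so tetrodotoxin won't prevent it. Individual minis should keep roughly their usual amplitude and kinetics, although overlapping events may look larger and add to the inward shift.

Could the drug do this through another target or the membrane itself? That is unlikely here. It activates TRPC4/5 at tens of nanomolar, whereas its recognised effects on other channels generally need micromolar levels and are mostly inhibitory. Thirty seconds at 1 µM is also unlikely to make membranes leaky. Compare each cell with its own Ringer's baseline, since resting mini frequency varies widely between autapses.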